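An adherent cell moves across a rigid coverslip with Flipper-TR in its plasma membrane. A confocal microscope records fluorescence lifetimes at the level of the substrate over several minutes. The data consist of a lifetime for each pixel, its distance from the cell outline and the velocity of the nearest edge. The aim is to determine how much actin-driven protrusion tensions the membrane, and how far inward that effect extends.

Membrane adhered to glass has a lifetime about 0.25 ns shorter than free membrane. Call this offset δ. An optical section has thickness, so near the outline a fraction f(d) of its photons comes from free membrane bending upward. At distance d, approximately,

τ(d) = τ_adhered + δ·f(d) + A(d),

where A is the contribution of actin dynamics. Because f vanishes within 1–2 µm, the middle term makes a narrow rim, whether the edge advances, rests or retreats. Edge minus interior therefore includes δ·f(0) even when A is zero.

To isolate A, remove it experimentally with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. If shapes match, ideally through micropatterning, f should be similar in both groups, giving

A(d) ≈ τ_untreated(d) − τ_arrested(d).

Evaluate this to at least 10 µm, classifying edges with thresholds of ±0.2 µm/min. Protrusions give a roughly linear decay beyond the rim, and retractions give a plateau. Without controls, fit only d > 2 µm, where f is negligible. Converting A to tension requires calibration for the cell type.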